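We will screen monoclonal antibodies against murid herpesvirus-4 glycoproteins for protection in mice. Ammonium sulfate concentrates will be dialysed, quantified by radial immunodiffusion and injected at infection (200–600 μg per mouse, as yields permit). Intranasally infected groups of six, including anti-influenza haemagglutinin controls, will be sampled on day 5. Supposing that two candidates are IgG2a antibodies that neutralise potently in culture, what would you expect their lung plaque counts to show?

This design suits a screen for protection. Antibody is present from the start of infection, mouse IgG persists for days, and day 5 falls during active lung replication, before the animals make much antibody of their own. Radial immunodiffusion measures immunoglobulin specifically, so other proteins in the concentrates will not inflate the stated dose. The anti-haemagglutinin group controls for injecting an irrelevant antibody prepared in this way.

Since dose follows yield, could a good candidate fail because it received only 200 μg? That would require the bottom of the range to be near the threshold for activity. In a 20 g mouse it is about 10 mg/kg, giving very roughly 50–100 μg/ml in serum after distribution. Airway levels will be lower, but this is a substantial dose for a potent neutraliser, which typically works at a few μg/ml or less in culture. A threefold range might affect the ranking of close candidates, but it is unlikely to hide either of these two. IgG2a also engages activating Fc receptors well, allowing it to act against infected cells as well as free virions.

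I would expect both candidates to give clearly lower lung plaque counts than the anti-haemagglutinin controls. A fall of around tenfold or more is a reasonable rough estimate and should be detectable with six mice per group, with some virus probably remaining.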